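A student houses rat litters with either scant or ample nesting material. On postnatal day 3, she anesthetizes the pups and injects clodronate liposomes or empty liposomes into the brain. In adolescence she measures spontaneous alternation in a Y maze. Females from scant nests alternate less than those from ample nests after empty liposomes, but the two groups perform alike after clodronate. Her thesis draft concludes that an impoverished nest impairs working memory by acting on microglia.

**Question 1. What else could produce her pattern?**

Poor nesting might harm memory only alongside another challenge. Her control pups were anesthetized, injected and given particles that microglia ingest. Removing microglia would block that combined effect too, so the whole deficit could depend on her procedure. This explanation is unproven, but her groups cannot exclude it.

**Question 2. Which experiment would separate the explanations?**

She should assign pups from both nest conditions to no injection, saline, empty liposomes or clodronate. Within each sex and treatment, she calculates mean alternation for scant nests minus ample nests, then estimates the differences between those effects with confidence intervals. Comparable deficits across the three controls, reduced by clodronate, support her conclusion. A deficit in both injected controls alone implicates the procedure, and one confined to empty liposomes implicates the vehicle. Scoring unbranched microglia 24 hours after saline or empty liposomes checks whether the cells react.

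**Question 3. What can she write now?**

She can report that scant nesting reduced alternation in females given empty liposomes and that depletion prevented this. She should add that the deficit may require liposomes or the injection procedure as well.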